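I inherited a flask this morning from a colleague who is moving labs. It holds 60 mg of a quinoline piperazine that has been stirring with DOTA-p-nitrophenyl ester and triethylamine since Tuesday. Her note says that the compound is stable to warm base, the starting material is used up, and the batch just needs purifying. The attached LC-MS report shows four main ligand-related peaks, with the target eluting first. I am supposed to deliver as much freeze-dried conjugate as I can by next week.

Before I book the column, I need to know what the other three peaks are. This reagent can leave one, two or three additional p-nitrophenyl groups on the conjugate's chelator, so I will look for successive mass increases of 121.02. If I find them, collecting only the first peak would waste material that heat can rescue. I will hold the untouched, still basic mixture at 70 °C with stirring for three hours to cleave those groups. When a cooled sample shows the later peaks replaced by more target, I can start the HPLC.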